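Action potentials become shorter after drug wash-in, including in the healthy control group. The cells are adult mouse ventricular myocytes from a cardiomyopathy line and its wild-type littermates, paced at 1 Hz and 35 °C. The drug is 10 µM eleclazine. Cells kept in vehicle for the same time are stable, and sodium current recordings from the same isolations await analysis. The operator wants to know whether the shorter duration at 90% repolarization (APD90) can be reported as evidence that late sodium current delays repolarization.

Compare each treated cell with its own baseline, and accept shortening beyond the vehicle change as the expected response to late sodium current block. Nothing described here indicates a fault.

Interpretation becomes difficult when the blocker is ranolazine. At 30 µM, that drug lengthens mouse APD90 while inhibiting late current, presumably by affecting other currents, even though mice have very little IKr. These cells received eleclazine, which is more selective, so the ordinary analysis can go ahead.

1. **Quantify the response.** Use 100 × (drug APD90 − baseline APD90)/baseline APD90 for every cell. Negative values indicate shortening. Treat the vehicle cells identically and compare the groups, keeping track of which mouse supplied each cell.
2. **Examine the late phase.** Subtract APD25 from APD90 before and after treatment. A fall in this measure of triangulation shows that late repolarization has shortened, even if the early phase has barely moved.
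3. **Verify block at 10 µM.** Use one-second pulses from −120 to −20 mV, delivered every ten seconds. Remove the background by subtracting sweeps in which N-methyl-D-glucamine replaces bath sodium. Take the integral over 350–800 ms and divide it by cell capacitance. Its magnitude should fall in drug.
4. **Keep the wild-type results.** Healthy myocytes have a small late current, and eleclazine is expected to shorten their action potentials too. Their percentage response may even resemble that of the diseased cells.
5. **State the conclusion.** With block confirmed and vehicle cells stable, report that the data support a contribution of late sodium current to APD90 in both groups.

Published evidence on the size of this response is sparse, so use your own estimate and give its uncertainty. Restrict the claim to isolated mouse cells at the concentration and pacing rate tested, since faster rates and intact hearts may behave differently.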